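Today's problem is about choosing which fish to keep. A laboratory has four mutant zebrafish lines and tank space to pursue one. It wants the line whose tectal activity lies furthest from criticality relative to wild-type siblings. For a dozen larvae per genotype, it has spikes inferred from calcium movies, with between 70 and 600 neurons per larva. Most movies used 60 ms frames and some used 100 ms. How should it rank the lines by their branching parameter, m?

A quick ranking from every available neuron could simply select the line with the fewest visible cells. Multistep regression tolerates randomly missed spikes. Imaging, however, follows a fixed subset and sums its spikes into slow frames, and together these bias m downward, severely below roughly 100 neurons.

First, sum spikes across neurons to get A(t). Regress A(t+k) on A(t) and fit the slopes with r_k = b·m^k. Use a common lag range covering several autocorrelation times, τ = −Δt/ln(m), where Δt is the frame interval.

Second, check stationarity by also fitting an exponential with an offset and a straight line. Reject a recording if the offset more than halves the squared residual, the two τ values differ by more than twice the smaller, or the line beats the plain exponential. Keep a clearly decaying curve even if its mean r_k is not significantly positive.

Third, and this matters most, refit many random subsets of several sizes for each larva, and plot m against neuron count. If the curves are flat throughout, you need no matching.

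Fourth, with genotypes hidden, choose one count where the curves have levelled off, provisionally 125 or more. That figure comes from one model, so trust your own curves. Exclude larvae below your count and report exclusions by genotype. Don't shrink everyone to 70, because the bias also depends on the true m.

Fifth, average repeated draws at that count. Each larva now has one value, probably a lower bound, especially if its curve is still rising.

Sixth, reconcile the frame intervals using m_ref = m^(Δt_ref/Δt), or compare τ.

Finally, confirm that shuffling time flattens r_k to about zero. Matching is a reasoned but untested precaution, so repeat the ranking at other counts, including a lower one that restores excluded larvae. Give the tanks to a line whose lead survives.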